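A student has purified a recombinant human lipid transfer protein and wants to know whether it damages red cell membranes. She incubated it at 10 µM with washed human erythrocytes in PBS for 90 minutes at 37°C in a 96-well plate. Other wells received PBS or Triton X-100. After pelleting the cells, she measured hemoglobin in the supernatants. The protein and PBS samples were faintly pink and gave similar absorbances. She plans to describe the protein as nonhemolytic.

**1. What is the usual calculation, and where does it fail?**

One normally subtracts the PBS reading, which assumes that every well has the same background lysis. However, washed cells can lyse in protein-free PBS, and added protein can protect them. Her protein could prevent some lysis while causing a similar amount. She can say only that lysis did not exceed that in PBS.

**2. How should she repeat the experiment?**

She should add wells containing 10 µM bovine serum albumin (BSA) in the same buffer, also matching by mass if the molecular weights differ greatly. These wells define zero. With all conditions on one plate, she converts absorbances (A) as follows:

Percent hemolysis = 100 × (A_protein − A_BSA) / (A_Triton − A_BSA).

She reports PBS separately. The size of the protection is not well established, so she needs to measure her own PBS–BSA gap.

**3. Would a slight excess over BSA prove activity?**

No, because her protein might just protect less well than albumin. She should look for a dose response and compare against a second inert protein.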